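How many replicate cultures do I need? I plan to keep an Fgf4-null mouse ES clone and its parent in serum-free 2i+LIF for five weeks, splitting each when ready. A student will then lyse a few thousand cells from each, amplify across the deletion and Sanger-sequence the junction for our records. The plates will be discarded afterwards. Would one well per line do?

Best answer: You are keeping a growth factor mutant in a lean medium for weeks. A factor that seems unnecessary in short tests can still matter over many divisions, leaving fewer cells than planned. Fgf4-null cells can slow severely in long-term serum-free 2i+LIF despite MEK already being inhibited, for unknown reasons. That is why working stocks get 10% fetal bovine serum, removed at least a day before experiments.

To mislead you, though, the slowdown would have to affect what you measure. Yours may well lag, but the junction was fixed when the clone was made, and it reads the same however slowly the cells divide. You also need very few of them.

So use one well per line in the medium you planned, include a no-template PCR control, and sequence both strands.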